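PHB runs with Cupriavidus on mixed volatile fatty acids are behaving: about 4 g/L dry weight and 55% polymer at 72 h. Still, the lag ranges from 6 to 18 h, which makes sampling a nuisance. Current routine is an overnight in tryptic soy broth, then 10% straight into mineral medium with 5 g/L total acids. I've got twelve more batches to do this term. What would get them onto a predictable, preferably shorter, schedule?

I'd add a second seed stage in your mineral medium and always transfer it while it's growing exponentially. The lag most likely comes from broth cultures of varying age meeting an inhibitory dose of unfamiliar acids.

- Freeze about 20 single-use glycerol vials from one culture, and start each broth overnight with the same volume at the same time.
- Transfer 5% into mineral medium with 2 g/L of your acid mix and enough nitrogen to avoid limitation, around 2 g/L ammonium sulfate.
- Grow at 30°C to mid-exponential phase, probably near OD 1. One growth curve will set the timing.
- Start each batch at the same OD, say 0.3, spinning down the seed if the volume exceeds 10%.
- Set the medium to pH 7.0 after adding the acids, since even a small drop makes them more toxic.

Try this alongside your current routine in triplicate flasks first. If the lag persists, start with 2 g/L acids and add the rest in two portions once growth begins, which helps particularly with mixes rich in propionate or valerate.

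You'll lose the nitrogen carried over in the broth, so check final dry weight and polymer content, and add a little ammonium if biomass falls. Then keep the routine fixed for all twelve batches.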